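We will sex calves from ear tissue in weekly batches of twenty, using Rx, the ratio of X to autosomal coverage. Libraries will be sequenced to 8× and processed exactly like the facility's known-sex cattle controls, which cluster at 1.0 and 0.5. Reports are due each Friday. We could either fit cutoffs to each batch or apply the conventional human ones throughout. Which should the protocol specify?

Most reviewers would ask about depth, but 8× supplies far more reads than a whole-chromosome ratio needs.

The other issue is that a rule is crossing between species, which misleads when the recipient differs in the quantity being judged. Pure-lipid phase diagrams, for example, can predict stiff membranes where protein-loaded ones remain fluid. Likewise, sheep mapped to Oar_v4.0 cluster near 0.74 and 0.42, so human limits miss typical ewes, and cutoffs of 0.65 and 0.50 are used instead.

That failure requires displaced clusters. Your controls share the calves' species and processing, and sit just where the human rule expects. Refitting would gain nothing, so specify the conventional limits.

1. Calculate Rx and its 95% confidence interval for each calf.
2. Call XX when the lower bound exceeds 0.80.
3. Call XY when the upper bound is below 0.60, and report any others as undetermined.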